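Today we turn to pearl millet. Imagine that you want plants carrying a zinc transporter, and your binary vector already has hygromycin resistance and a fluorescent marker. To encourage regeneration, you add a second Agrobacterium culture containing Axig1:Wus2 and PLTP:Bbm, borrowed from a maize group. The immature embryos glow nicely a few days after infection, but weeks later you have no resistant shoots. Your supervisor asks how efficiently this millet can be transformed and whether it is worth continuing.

A quick report would call the millet untransformable, when the fault may lie in the borrowed vector. The glow shows only that DNA arrived. Axig1 is weak, which is acceptable when the cell making WUS protein is the one that regenerates. Here you want that cell to stimulate neighbours holding only the transporter construct, and that takes more protein.

So, first, switch to a helper with the strong PLTP promoter on both Wus2 and Bbm. PLTP on Bbm alone appears insufficient, and extra embryos will not fix a shortage of WUS.

Second, put each vector in thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Suspend each to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, and mix nine parts transporter culture with one part helper.

Third, infect 1.5–2 mm embryos for five minutes, with each culture alone as a control. Co-cultivate for seven days in darkness at 24°C, and rest them for another seven.

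Fourth, mature on 20 mg/L hygromycin until shoots form, then root without selection.

Fifth, run PCR for the transporter, marker and morphogenes. Discard escapes, which may be a fifth of regenerants, and morphogene carriers, which may be a third to a half of the positives.

Sixth, compare plants from the same embryo by adaptor-ligation PCR of their T-DNA junctions, using wild type to identify background bands. Otherwise you could overcount events more than twofold.

Finally, divide independent, morphogene-free events by embryos infected. That is your efficiency. To plan the next run, divide the events you need by that rate and roughly double the answer.

Remember that these are sorghum conditions, so embryo size and selection may need adjusting, and millet may fall below sorghum's rough one event per ten embryos. The promoter explanation is also likely rather than proven. You can test it with helpers that differ only in the Wus2 promoter.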